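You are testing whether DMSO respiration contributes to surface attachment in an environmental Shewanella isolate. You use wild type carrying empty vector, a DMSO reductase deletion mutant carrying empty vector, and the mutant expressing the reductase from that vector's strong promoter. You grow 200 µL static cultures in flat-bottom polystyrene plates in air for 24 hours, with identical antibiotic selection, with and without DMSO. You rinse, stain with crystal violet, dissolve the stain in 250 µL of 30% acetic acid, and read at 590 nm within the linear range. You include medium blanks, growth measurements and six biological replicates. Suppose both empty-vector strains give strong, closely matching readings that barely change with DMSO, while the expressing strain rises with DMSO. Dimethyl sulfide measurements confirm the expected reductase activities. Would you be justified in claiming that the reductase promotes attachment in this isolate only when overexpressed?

The dimethyl sulfide measurements tell me that the wild-type enzyme works and the deletion removes it, so I am not comparing two inactive strains. All three carry a vector under the same selection, growth measurements would reveal a simple difference in yield, and the readings are within the linear range. With six replicates, I believe that the two empty-vector strains retain about the same total stain.

But where in the well is that stain? My 200 µL forms a column about 6 mm deep. Oxygen takes hours to diffuse that far, while a dense culture can consume the roughly 0.2 mM dissolved in it within minutes. For much of the incubation, then, only a thin surface layer is aerated. Cells at the meniscus can respire oxygen and build a heavy ring on the wall with no need for DMSO. Cells on the floor are the ones that might depend on the reductase, and they could be making the dimethyl sulfide while contributing little of the stain.

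My 250 µL of acetic acid reaches above the original liquid line, so it dissolves ring and floor together. If the ring supplied 90% of the signal, halving attachment on the floor would lower the reading by only 5%, which could easily pass as a close match. Strong readings that ignore both DMSO and the deletion are just what a dominant aerobic ring would produce. The expressing strain might rise because its effect is large enough to show above that background, or because its promoter makes the enzyme in places where the native one is quiet.

I don't know that the ring dominates, but it is plausible enough that I would not claim an effect only on overexpression. I can say that overexpression increases total attached biomass with DMSO, and that I detected no native contribution to that total. To test the native enzyme, I will repeat the assay, dissolving the floor's stain first in about 75 µL and then reading the remaining wall stain separately.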